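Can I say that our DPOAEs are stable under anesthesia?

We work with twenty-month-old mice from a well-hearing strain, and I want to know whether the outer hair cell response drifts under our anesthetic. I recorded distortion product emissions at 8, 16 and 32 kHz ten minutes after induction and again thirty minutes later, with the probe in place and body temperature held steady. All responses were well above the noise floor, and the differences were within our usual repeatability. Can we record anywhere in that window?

Yes, use that window, and report that amplitudes were stable under your recording conditions. Subtract the first reading from the second for each ear and frequency, then give the mean change and its confidence interval, treating the mouse as the independent unit. Show your repeatability limits alongside so that readers can judge how much drift the data allow.

Steady emissions in old mice become misleading when someone uses them to argue that outer hair cells survived months or years of aging. Extensive loss, particularly toward the apex, can accumulate with little change in amplitude, so that claim needs cell counts at the relevant places.

Your readings are half an hour apart in the same ear. Whatever age-related loss a mouse has was already there at the first reading and is shared by both. You are asking whether the recorded response drifts during a session, and you measured exactly that. Histology would add nothing to the decision. State the anesthetic, timing, temperature and stimulus levels, and carry on with your protocol.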